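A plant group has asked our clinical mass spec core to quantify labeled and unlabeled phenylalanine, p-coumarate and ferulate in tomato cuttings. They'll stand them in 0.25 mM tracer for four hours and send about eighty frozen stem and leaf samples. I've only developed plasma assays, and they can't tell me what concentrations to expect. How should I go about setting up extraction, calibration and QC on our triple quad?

Start by range-finding on spare fed and unfed tissue, and confirm they want free acids, since bound forms need hydrolysis. Test the rinsed basal 2 cm, upper stem and leaves separately. The lignifying base can capture phenylalanine, leaving labeled pools perhaps twentyfold lower above it, though tomato may differ.

Extract 50 mg of frozen powder in 1 mL of cold 80% methanol, with internal standards mass-resolved from the tracer and its products. Spin, dilute with water and run on C18 with 0.1% formic acid and acetonitrile, using positive mode for phenylalanine and negative for the acids. Check which labeled atoms each fragment retains.

Calibrate in solvent from about 1 nM to 10 µM, as there's no blank matrix. Phenylalanine will probably need a separate dilution, while weakly labeled extracts may need concentrating.

Check spike recovery and dilution linearity in both tissues, inject pooled QCs every ten samples, and correct natural isotope abundance using unfed controls. Ask for the feed solution too, to verify dosing.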